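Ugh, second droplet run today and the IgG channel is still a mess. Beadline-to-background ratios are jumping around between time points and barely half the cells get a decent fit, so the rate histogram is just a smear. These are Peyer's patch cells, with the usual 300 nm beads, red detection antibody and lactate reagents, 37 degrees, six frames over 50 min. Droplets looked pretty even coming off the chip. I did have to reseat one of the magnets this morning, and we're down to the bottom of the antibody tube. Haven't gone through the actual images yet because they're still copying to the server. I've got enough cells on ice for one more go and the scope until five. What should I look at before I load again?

My bet is the reseated magnet, since shifting or broken beadlines make ratios jump. Open a few positions on the scope computer now and step through the frames, starting with cell-free droplets.

1. If lines wander or fragment, check magnet seating, spacing and polarity.
2. If you see bright specks, suspect antibody aggregates. Use a fresh tube, or spin at over 10,000 g for ten minutes and take the top.
3. If focus or droplets drift, check the chamber seal and allow ten minutes to warm.
4. If occupied droplets lose total red signal while empty ones hold, suspect dye destruction. B cells plus lactate reagents can fade Alexa Fluor 647, so run your last load without those reagents.

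Before committing cells, image bead-only droplets with an IgG standard for 15 minutes, and load only once ratios hold steady.

Peyer's patch secretors mostly make IgA, so many poor fits may simply be IgG negatives. Fit only cells rising above empty droplets, and mark faded ones unmeasurable.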